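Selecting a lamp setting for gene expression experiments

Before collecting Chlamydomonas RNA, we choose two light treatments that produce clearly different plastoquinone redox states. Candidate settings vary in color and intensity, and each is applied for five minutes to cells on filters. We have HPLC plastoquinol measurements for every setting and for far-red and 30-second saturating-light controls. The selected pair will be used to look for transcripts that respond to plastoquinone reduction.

1. Divide each untreated plastoquinol signal by that of a matching aliquot reduced with 5 mM NaBH₄. This gives F, the reduced share of all plastoquinone, without assuming a fixed responsive pool.
2. Choose the lamps by their separation in F. Settings that both look "fully reduced" against the saturating control may differ, because that control reaches roughly half the total and minutes of moderate light can reach two-thirds.
3. Record the far-red value as F_ox and the saturating value as F_red for each strain and growth condition. Even when DBMIB reproduces F_red, it describes only the pool accessible within seconds.
4. Add 100 × (F − F_ox)/(F_red − F_ox) as an index, retaining results over 100%. Clipping would hide the contrast you are selecting for. Propagate the control errors, because the denominator is small.
5. Verify the intended oxidizing lamp. Visible light favoring photosystem I can leave substantial reduction.
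6. Follow F and total plastoquinone per cell up to the RNA harvest time. The extra reduction probably reflects exchange with stores, but this is unconfirmed, and synthesis could contribute.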